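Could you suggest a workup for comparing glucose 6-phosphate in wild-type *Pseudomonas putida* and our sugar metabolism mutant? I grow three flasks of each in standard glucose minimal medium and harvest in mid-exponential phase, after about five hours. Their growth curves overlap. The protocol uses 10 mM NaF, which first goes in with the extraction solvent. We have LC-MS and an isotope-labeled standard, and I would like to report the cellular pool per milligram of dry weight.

Data like these arise when growing cells are stopped abruptly and broken open, releasing the intermediates they held at that instant. A charged compound such as glucose 6-phosphate crosses an intact bilayer poorly, so the cell extract is the normal place to measure it.

That reasoning can fail when bacteria spend a day or two in fluoride. Their membranes can become damaged despite normal growth, and a product such as the fluorosugar phosphate 5′-FDRP can end up mostly in the medium, through leakage or possibly export. Your cells first meet fluoride as they are being extracted, when it serves as a phosphatase inhibitor and everything released stays in your tube. Go ahead with ordinary cell extraction.

1. Harvest all six flasks at a matched optical density, and establish the conversion to dry weight for each strain.

2. Collect a known volume by rapid filtration. Put the filter into cold extraction solvent within seconds. This deserves the most care, because the pool turns over very quickly.

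3. Have the labeled standard already in the solvent, so that it corrects for subsequent losses and ion suppression.

4. Finish the extraction, spin out the debris, record the extract volume and keep the samples cold.

5. Run the extracts against a calibration curve of analyte-to-standard peak ratios. Use chromatography that separates glucose 6-phosphate from other hexose phosphates, since they share its mass.

6. Multiply the concentration by the extract volume and divide by the dry weight collected on the filter.

7. Report each flask's value, the strain means and a confidence interval for their difference.

You can read a lower value in the mutant as a smaller cellular pool. The NaF in this protocol gives you no reason to add medium analysis or membrane staining.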